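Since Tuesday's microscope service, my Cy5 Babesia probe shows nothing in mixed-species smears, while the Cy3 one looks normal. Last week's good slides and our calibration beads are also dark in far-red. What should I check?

The far-red light path was almost certainly changed or left disconnected during the service, since dark beads rule out your probe as the cause. Focus on the beads in Cy3 if they're multicolour, switch to Cy5 and check the following on screen, because far-red is barely visible by eye.

- Check that the Cy5 cube is present, seated correctly and in the slot the software expects. Try selecting it manually, along with any separate filter wheels.
- Compare the channel settings with the metadata from last week's images, and restore any reset exposure, power or detection window.
- Confirm that the red LED or 633 to 640 nm laser is enabled. On a widefield system, paper on the stage should show red light. If a lamp was replaced, ask whether a heat filter was changed too.
- Look for an infrared-blocking filter left before the camera, or a disabled far-red detector on a confocal.

No red light at the stage points to the source, shutter or excitation optics, while red light without an image points to the emission side.

If nothing obvious turns up, send the engineer before and after images and request a return visit, leaving laser alignment to them. Meanwhile, keep the smears cold and dark or use another microscope, and don't score anything imaged since Tuesday as Cy5-negative.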